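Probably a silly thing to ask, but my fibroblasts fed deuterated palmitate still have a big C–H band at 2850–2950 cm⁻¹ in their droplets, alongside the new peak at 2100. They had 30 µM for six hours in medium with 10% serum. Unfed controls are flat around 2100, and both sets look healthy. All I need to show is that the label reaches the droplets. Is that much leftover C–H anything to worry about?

No, a large C–H band is exactly what you should expect. The droplets contain fat made before labeling, and 10% serum keeps supplying unlabeled lipid. Even newly made triglycerides usually carry labeled palmitate alongside ordinary chains on an unlabeled glycerol backbone, so C–H should dominate after six hours at 30 µM.

A peak at 2100 cm⁻¹ in the droplets of fed cells, absent from controls, is the evidence you need. There is no reason to raise the dose or remove serum. For the figure, I would include the following:

- Overlay average droplet spectra from fed and unfed cells, acquired and processed identically. Around ten cells per group, repeated in independent cultures, is reasonable.
- Show a C–D map beside a 2850 cm⁻¹ or brightfield image to locate the label. If you only have point spectra, include one from neighboring cytoplasm, where a weaker signal is normal because palmitate also enters membranes.
- If you want a number, give the baseline-corrected C–D to C–H area ratio per droplet. Call it relative labeling, since the two bands have different sensitivities and the ratio is not a percentage of labeled lipid.

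An expanded inset of 2000–2300 cm⁻¹ will make the new peak easy to see beside the C–H band.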